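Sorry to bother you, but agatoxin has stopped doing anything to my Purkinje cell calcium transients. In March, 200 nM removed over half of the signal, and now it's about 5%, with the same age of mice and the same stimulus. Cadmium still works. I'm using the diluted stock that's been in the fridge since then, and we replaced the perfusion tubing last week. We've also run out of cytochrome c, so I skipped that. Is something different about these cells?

Your cells are probably fine, and very little active toxin is reaching them. Dilute agatoxin loses activity in the fridge and sticks to plastic, and new tubing with no carrier protein makes those losses worse. Cadmium has neither problem, so it only confirms that the signal still depends on calcium channels.

I'd fix everything in one go:

- Use a new vial or a concentrated aliquot that has stayed frozen. Make about 100 µM stock, freeze single-use portions in low-binding tubes, and dilute on the day.
- Restore the carrier, using 0.1 mg/ml cytochrome c or, until that arrives, 0.1 to 1 mg/ml BSA. Include it in the baseline solution too, and bubble gently because BSA foams.
- Run carrier solution through the new tubing for 20 minutes first, then allow 15 to 20 minutes for 200 nM toxin to act.

If the block returns, discard the fridge stock and carry on. If it doesn't, bypass the tubing by puffing about 1 µM fresh toxin, with carrier, beside the dendrite. A block then points to the perfusion line, while another failure would make me try a different lot before suspecting the cells.

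Leave the recent 5% recordings out of your P/Q estimate, since you can't know what concentration they saw.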